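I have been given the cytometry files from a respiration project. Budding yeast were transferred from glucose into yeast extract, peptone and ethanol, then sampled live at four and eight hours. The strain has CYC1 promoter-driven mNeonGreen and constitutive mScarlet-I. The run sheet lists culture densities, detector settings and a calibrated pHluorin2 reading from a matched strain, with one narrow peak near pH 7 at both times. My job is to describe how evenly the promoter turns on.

Before dividing one color by the other, I should consider whether anything besides expression could move the quotient. In carbon-free or minimal ethanol medium, part of a yeast population can become strongly acidic. Those cells lose much of their mNeonGreen signal but keep their mScarlet-I signal, so they resemble a group with a quiet promoter. For that experiment I would want the promoter driving mScarlet-I, with forward scatter as the denominator.

This ethanol medium is rich, though, and the matched strain was uniformly near neutral at both sampling times. At pH 7, both proteins are well above their pKa values and almost fully fluorescent. There is no acidic group to distort the result, and the red reference captures expression differences that size alone would miss.

I will therefore use the existing files. I will gate out doublets and budding cells, subtract background, and calculate green over red for each cell. Then I will report the median, spread and shape at each time as differences in reporter expression.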